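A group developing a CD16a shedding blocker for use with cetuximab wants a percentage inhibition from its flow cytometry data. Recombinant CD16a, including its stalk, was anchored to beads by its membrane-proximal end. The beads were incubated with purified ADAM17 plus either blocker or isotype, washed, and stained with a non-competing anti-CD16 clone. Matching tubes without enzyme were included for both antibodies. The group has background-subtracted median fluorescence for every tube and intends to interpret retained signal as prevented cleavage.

Start from what sets the amount of surface receptor, R:

Change in R = delivery − internalisation − cleavage.

In a treated tumour, all three terms can vary. CD16a can then fall despite blocked cleavage, which is why blockade in mice is judged on blood NK cells.

Here the receptor sits on beads. Beads neither make nor internalise protein, so the first two terms are zero, and the enzyme-free tubes account for any passive loss. Enzyme-dependent loss of signal therefore measures cleavage, and the group's intended reading holds.

Provided fluorescence is proportional to R, the fraction cleaved for each antibody is:

C = 1 − (signal with enzyme / signal without enzyme).

Dividing by each antibody's own enzyme-free tube also cancels any proportional effect it has on staining. Comparing the two fractions gives:

Inhibition (%) = 100 × (1 − C with blocker / C with isotype).

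Confirm that the isotype tubes show a clear but incomplete loss, calculate inhibition for each independent replicate, and report the mean and spread for that incubation time.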